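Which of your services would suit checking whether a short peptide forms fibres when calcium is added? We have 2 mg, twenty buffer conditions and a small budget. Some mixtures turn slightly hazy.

Negative-stain transmission electron microscopy is the service to book, after narrowing your twenty conditions to four or five on a plate reader. TEM shows directly whether you have fibres, whereas haze could equally be amorphous peptide or a calcium salt.

First, add calcium to each buffer without peptide. Phosphate and carbonate buffers readily precipitate it, so any that turn hazy should be replaced, for example with HEPES or MOPS. Citrate and EDTA bind calcium and may suppress the effect. Check the pH after dissolving the peptide too, since residual TFA can acidify weak buffers.

For the screen, use the concentrations that gave haze, or start at 0.5 mg/mL peptide and 5 mM calcium chloride. Twenty conditions with and without calcium, at 30 µL each in a sealed, clear-bottomed black 384-well plate, use 0.6 mg and leave plenty for repeats. Read turbidity at 400 nm immediately, after an hour and the next day. Then set aside 10 µL for grids, add about 20 µM thioflavin T to the rest, and read fluorescence with excitation at 440 nm and emission at 485 nm against matching blanks. A rise suggests amyloid-like fibres, but other fibres may give no signal.

For TEM, choose two or three promising mixtures, one that stays clear with calcium, and a matching calcium-free control. The clear one matters because thin fibres often scatter very little light. Ask staff to prepare and image the grids, which is usually cheaper than training for a single job and should take two to three microscope hours. Bring the samples unspun and unfiltered, and mix them gently first so settled fibres reach the grid.

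If the peptide stains poorly, atomic force microscopy on mica is a good alternative and also gives fibre heights. Circular dichroism is worth adding later if you want to know whether calcium changes the secondary structure. I would skip dynamic light scattering, which cannot reliably distinguish fibres from clumps.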